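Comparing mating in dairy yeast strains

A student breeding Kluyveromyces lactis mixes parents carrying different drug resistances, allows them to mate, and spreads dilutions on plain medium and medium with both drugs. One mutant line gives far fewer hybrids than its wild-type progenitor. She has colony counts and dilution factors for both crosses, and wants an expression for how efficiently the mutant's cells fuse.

Start from what must happen to produce a colony. Let p be the number of mating pairs formed per viable unit plated, f the probability that a pair fuses, and g the probability that its product grows under selection. The dilution-corrected ratio of selective to nonselective colonies is approximately

Q = p × f × g.

Dividing mutant (m) by wild type (w) gives relative recovery:

R = (pm/pw) × (fm/fw) × (gm/gw).

Reading R as fusion thus assumes that both pairing and outgrowth are unchanged. Sharing two markers in one cytoplasm does not ensure equal outgrowth. Where nuclei normally merge early, blocking their union can lower g, even in a fungus capable of forming dikaryons. In Cryptococcus deneoformans, a single parent lacking KAR5 leaves roughly a quarter to a third of the colonies while f barely changes.

One equation cannot separate f from g, so she needs a measurement independent of growth. She should label one parent fluorescently and score about 100 joined pairs for signal in both cells. Cryptococcus is scored at 24 hours, but she should choose a time before her zygotes bud. This gives

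F = fm/fw.

If pairs form equally often, substitution yields

R/F ≈ gm/gw.

Low F therefore indicates defective fusion, whereas low R with F near 1 suggests a later loss.

To apply this, she should first time karyogamy using differently colored parental nuclei, requiring both colors in one nucleus to exclude unmated cells. She should run crosses with zero, one and two mutant parents together, since rescue by a partner is uncertain. If karyogamy is early, she should add platings with three to four times more cells and refine them with pilot dilutions.

That allowance comes from limited Cryptococcus evidence, and R/F is indirect. She can check it by looking for accumulated unfused nuclei and following single zygotes to see which form colonies.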